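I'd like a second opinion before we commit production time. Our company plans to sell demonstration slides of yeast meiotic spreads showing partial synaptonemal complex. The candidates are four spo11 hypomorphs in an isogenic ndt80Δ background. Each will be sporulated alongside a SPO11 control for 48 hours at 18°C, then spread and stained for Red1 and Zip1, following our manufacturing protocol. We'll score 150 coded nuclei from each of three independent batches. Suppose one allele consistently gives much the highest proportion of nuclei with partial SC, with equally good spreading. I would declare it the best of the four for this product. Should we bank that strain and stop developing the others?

What will the customer receive? A slide with well spread nuclei showing partial synaptonemal complex. What will you score? That same feature, on slides made by the manufacturing protocol. I see very little room for the measurement and the goal to part company.

Could the cold change the ranking? Yes, spo11 hypomorphs can be sensitive to temperature, and meiosis is slow at 18°C. That would worry me if you screened at 30°C and manufactured in the cold. Here both happen at 18°C, so any such effect is already in the result.

Could partial SC just be a passing stage? It might be. The ndt80 deletion holds cells in prophase, and synapsis may keep advancing during the arrest. A slow allele could then look like one with a lasting defect. Does that matter for the product? Not while you harvest at 48 hours. Agreement across three independent batches would show that the timing is repeatable enough.

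Could something else be mistaken for partial SC? Zip1 forms polycomplexes when breaks are scarce, and rough spreading can disrupt complete structures. But Red1 marks the axes, so a scorer can tell stretches of synapsis from a Zip1 aggregate. Spreading is equally good across strains, and the SPO11 control shows what normal synapsis looks like in each batch. Coding limits scorer bias.

Is the sample large enough? With 150 nuclei, the standard error is at most about four percentage points per batch. A large lead repeated three times is unlikely to be chance. The isogenic background makes the allele the likely cause. Would poor spore viability hurt you? No, because you propagate the strain vegetatively and never need its spores.

Given that result, I would be confident in calling it the best of the four for this product. Bank the strain and stop developing the others.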